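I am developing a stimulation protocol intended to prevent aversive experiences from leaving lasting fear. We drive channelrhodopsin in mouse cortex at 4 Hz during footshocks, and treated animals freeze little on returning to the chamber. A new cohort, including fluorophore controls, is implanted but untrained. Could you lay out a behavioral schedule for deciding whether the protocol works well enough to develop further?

The standard efficacy test measures next-day freezing with stimulation off, but it can make a surviving memory look absent. Activity imposed during learning may become necessary for retrieval, so you must also turn the stimulation back on.

Before conditioning, record three minutes without stimulation and three with it to see whether it immobilizes naive mice. Then train your treated group, fluorophore controls receiving identical light and shocks, and opsin mice receiving shocks alone.

About a day later, test each tethered mouse without shocks in both the conditioning chamber and a distinctly novel arena, reversing the order for half of each group. Using both is your most important choice. Hippocampal somatostatin silencing can bring out fear in a novel arena, but low-frequency cortical stimulation may do so only in the conditioning chamber. That evidence is thin and laboratories differ, so establish the pattern yourself.

Each session starts with two unstimulated minutes, continues with three minutes at the training frequency, wavelength, and power through the same fibers, and ends with two unstimulated minutes. Afterward, run your ordinary laser-off chamber test to measure natural recall.

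Score each session as stimulated percent freezing minus initial percent freezing, and compare treated mice with fluorophore controls. Use half-minute bins to see whether freezing climbs within about a minute and then subsides.

If it does so in either place, and only in mice whose stimulation accompanied shocks, your protocol left a fear memory. Stimulation might itself be the learned cue, so this would not prove memory for the chamber. An effect restricted to the chamber suggests that stimulation and context are jointly required. Bear in mind that natural recall there can conceal an increase or be disrupted by stimulation. Freezing without prior pairing suggests a direct behavioral effect.

If recall stays poor everywhere, stimulation is verified, and controls learned, impaired formation or consolidation becomes a reasonable, though unproven, basis for further development.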